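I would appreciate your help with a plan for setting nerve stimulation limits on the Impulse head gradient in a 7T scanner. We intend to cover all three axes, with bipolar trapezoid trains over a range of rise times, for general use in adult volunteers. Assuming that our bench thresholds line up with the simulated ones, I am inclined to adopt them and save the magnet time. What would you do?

Adopting those values would put your left-right limit much too high. In the scanner, that axis stimulates the face about 40% below the bench threshold at 300 µs, and the threshold stays low from 0.1 to 0.5 ms in both sexes. Bench values are a rough guide for y and z, though scanner thresholds can be about a fifth lower.

Spend your magnet time mainly on x. Recruit across the ages you will scan, because older people have higher thresholds. Use the real RF coil at deepest insertion, and compare the glabella with isocenter on localizers, since each centimeter footward adds about 20 mT/m.

At several rise times, step up by 20 mT/m until the volunteer first feels something, then refine by 2 mT/m. Fit a logistic regression including age and axial offset, retaining those who feel nothing at the hardware maximum. Half of people feel the median, so choose your level accordingly.

Set the x limit for your deepest working position. Where it holds a protocol back, accept some loss of lower-brain resolution and position the head 2 cm footward for about 40 mT/m more.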